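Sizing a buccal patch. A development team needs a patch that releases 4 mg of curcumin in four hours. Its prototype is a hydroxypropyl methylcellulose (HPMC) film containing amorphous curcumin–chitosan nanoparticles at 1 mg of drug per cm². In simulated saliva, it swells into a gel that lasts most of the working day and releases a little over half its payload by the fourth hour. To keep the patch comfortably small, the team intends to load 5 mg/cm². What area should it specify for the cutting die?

The area must come from release measured at the final loading. It may seem safe to assume that the richer film will release at least as many milligrams as the prototype, but it can release less than half as many. The likely reason is that amorphous particles dissolve faster than drug escapes the persistent gel, which becomes supersaturated until drug precipitates inside.

1. Cast both loadings, assay their payloads, and time complete disintegration in simulated saliva.

2. Measure release side by side, preparing for only a few percent from high-load HPMC. Expected concentration is payload per area × area × fraction released ÷ medium volume. Include low standards and dilute the first samples minimally.

3. Plot whole curves as both percentage and mg/cm². If mass falls or plateaus early, compare total dose per volume with measured solubility to exclude a saturated medium. Then assay the spent film and examine it by X-ray diffraction.

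4. If release has collapsed, change to a faster-disintegrating matrix, such as hydroxypropyl or pregelatinized starch. This step matters most, since it can free well over half the payload. Do not expect a rescue from another plasticizer, or from a little polyvinyl alcohol or alginate, even if those additives help at low loading.

5. Measure the replacement's release, content uniformity and crystallinity after storage.

6. Calculate area as required dose ÷ (measured payload per area × measured four-hour fraction).

The arithmetic shows why the die must wait. With an actual payload of 5 mg/cm², a fraction of 0.04 would require 20 cm², whereas 0.8 would require just 1 cm².

The evidence for this behavior is narrow and in vitro, and precipitation is inferred. Changing polymer also alters more than disintegration time. Test intermediate loadings to learn where your own formulation begins to fail.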